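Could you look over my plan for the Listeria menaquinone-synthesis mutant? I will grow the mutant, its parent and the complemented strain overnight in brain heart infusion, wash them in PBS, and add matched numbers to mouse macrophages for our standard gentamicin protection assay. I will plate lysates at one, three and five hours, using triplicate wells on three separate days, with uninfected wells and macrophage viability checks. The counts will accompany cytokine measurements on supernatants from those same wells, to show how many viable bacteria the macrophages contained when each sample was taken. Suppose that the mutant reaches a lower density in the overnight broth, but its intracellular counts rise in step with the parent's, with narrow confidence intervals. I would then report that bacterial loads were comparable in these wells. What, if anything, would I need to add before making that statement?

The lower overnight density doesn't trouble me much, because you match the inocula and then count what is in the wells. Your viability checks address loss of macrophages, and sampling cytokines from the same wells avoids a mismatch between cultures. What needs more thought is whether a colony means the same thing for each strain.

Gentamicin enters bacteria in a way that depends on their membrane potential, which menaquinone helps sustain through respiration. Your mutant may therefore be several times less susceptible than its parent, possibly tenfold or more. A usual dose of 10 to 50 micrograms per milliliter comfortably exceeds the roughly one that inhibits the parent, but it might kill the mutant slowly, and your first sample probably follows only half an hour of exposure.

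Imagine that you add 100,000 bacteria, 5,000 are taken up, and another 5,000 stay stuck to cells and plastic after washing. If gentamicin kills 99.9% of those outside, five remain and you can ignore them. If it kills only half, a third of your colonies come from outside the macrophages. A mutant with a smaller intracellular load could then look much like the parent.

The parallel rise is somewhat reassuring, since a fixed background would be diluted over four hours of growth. Would such a background leave the curves you describe? If a third of the mutant's first count came from outside, its total would rise less than the parent's as those bacteria died or were outgrown. An excess at one hour or a flatter early curve would therefore give me reason to worry. You are supposing counts that track the parent's throughout, with narrow intervals across three days. Bacteria outside, bathed in gentamicin, would have to make up an intracellular shortfall by just the right amount at every harvest, which is implausible.

Your claim is also a narrow one. If you were saying that menaquinone synthesis is dispensable in macrophages, you would need to know whether stores carried over from the broth were sustaining the mutant. You are only saying how many viable bacteria were in the wells that supplied the cytokines, and you will have counted those directly.

You need add nothing. If the counts agree as described, show them with their intervals and report that bacterial loads were comparable in these wells.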